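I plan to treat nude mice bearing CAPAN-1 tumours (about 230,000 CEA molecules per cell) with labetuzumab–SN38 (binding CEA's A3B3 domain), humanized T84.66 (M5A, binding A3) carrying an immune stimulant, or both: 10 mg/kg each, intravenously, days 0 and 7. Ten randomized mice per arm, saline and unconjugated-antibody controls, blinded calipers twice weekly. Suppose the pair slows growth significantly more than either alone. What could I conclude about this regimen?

Both conjugates must first reach the tumour. Some will bind shed CEA and be cleared, and some SN-38 will be released in circulation and act elsewhere or be glucuronidated. These losses affect potency and how much of the effect is targeted, but they are part of the regimen you are testing.

At the cell surface, the antibodies might compete, since both bind around A3. However, a domain can hold distinct epitopes, and these antibodies are generally assigned to different epitope groups, so strong blocking is unlikely. Even if it occurred, it would either reduce delivery, making your benefit harder to obtain, or push conjugate deeper into the tumour, which would be a real benefit.

Finally, calipers count immune infiltrate and dead tissue along with living cancer cells. That would tend to understate the pair's effect.

You could conclude that, at these doses and on this schedule, the combination controls CAPAN-1 growth in nude mice better than either conjugate alone. That does not establish synergy or superiority over a higher dose of one agent, since the pair supplies two payloads and twice the antibody. Any immune contribution would be largely innate, and tolerability would translate poorly because these mice lack CEA in normal tissues.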